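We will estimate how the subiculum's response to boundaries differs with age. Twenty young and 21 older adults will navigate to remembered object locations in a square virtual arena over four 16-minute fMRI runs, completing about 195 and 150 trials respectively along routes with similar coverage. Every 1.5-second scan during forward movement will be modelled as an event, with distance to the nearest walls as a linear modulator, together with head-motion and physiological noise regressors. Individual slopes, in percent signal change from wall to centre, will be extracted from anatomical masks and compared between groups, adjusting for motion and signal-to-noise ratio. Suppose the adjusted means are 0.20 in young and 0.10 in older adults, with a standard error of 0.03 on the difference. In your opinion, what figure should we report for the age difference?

Let's start with what goes into each slope. We have 150 trials against 195, so could the smaller amount of data flatten the older group's estimate? With fewer observations, a regression slope scatters more widely around the same expected value. If movement events fall in proportion to trials, the older slopes would be roughly 14% noisier, and that scatter already feeds into our standard error. To halve a slope we would need something systematic, such as selecting voxels by significance or sampling a different part of a curved distance response. Anatomical masks and similar route coverage deal with those, and we are comparing signal change in fixed units, which doesn't grow with event count as a t statistic does.

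Next we should ask whether ageing changes the measurement itself. Older adults tend to move more and can have poorer signal, but we have addressed both, and additive noise mainly costs precision. Vascular ageing is different, because it can scale down the BOLD response to the same neural activity, and adjusting for signal-to-noise ratio won't fully remove that. To explain the whole gap, though, it would have to halve the response. A modest contribution is more plausible in healthy volunteers, and it would affect how we interpret the difference without changing the BOLD figure we measured.

Now we can do the arithmetic. The difference is 0.20 minus 0.10, and with about 37 degrees of freedom the 95% margin is roughly twice 0.03. That gives a t of about 3.3 and a p of about 0.002.

So we should report that the wall-to-centre BOLD slope in the subiculum is 0.10 percentage points of signal change lower in older adults, with a 95% confidence interval of about 0.04 to 0.16. That is roughly half the young group's response, and it needs no correction for the unequal trial counts.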